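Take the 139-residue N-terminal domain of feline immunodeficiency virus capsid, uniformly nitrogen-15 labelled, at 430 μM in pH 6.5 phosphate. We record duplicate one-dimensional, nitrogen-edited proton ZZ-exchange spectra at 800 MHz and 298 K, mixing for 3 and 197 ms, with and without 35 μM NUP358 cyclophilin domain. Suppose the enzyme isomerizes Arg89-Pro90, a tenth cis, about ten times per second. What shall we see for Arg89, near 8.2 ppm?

Let's imagine that the duplicates agree, the spectra with and without enzyme look alike, and we conclude that there is no catalysis. What could have gone wrong? The kinetics are favourable. Taking ten per second as the summed exchange rate, 197 ms takes us about 86% of the way to complete mixing. Each exchange cross peak would carry roughly 0.1 × 0.9 × 0.86, or 8%, of the Arg89 magnetization, compared with almost nothing at 3 ms.

Now let's look at where that signal falls. Nitrogen editing selects every proton attached to nitrogen-15, and our protein has about 130 backbone amides. The region near 8.2 ppm is the most crowded, so several other residues, perhaps ten, will lie under Arg89. Our 8% becomes roughly 1% of that envelope. Overlap is close to certain, and neither duplicates nor the enzyme-free sample can resolve it.

There is also a deeper problem, even if Arg89 stood alone. ZZ exchange becomes visible because we label magnetization with its nitrogen frequency before mixing and read its proton frequency afterwards. Without that labelling or a selective perturbation, cis and trans begin in their equilibrium proportions, and equal amounts move each way. Each cross peak lands at the same proton shift as a diagonal peak and replaces what that peak lost. The enzyme speeds both directions without changing the populations.

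So we shall see a crowded amide envelope with no distinguishable Arg89 exchange signal. It will be roughly a fifth weaker at 197 ms through longitudinal relaxation, and much the same with or without enzyme, apart from any slight binding effects. Reading that as inactivity would be a false negative. We should record two-dimensional proton–nitrogen ZZ-exchange spectra at several mixing times, and look for enzyme-dependent cross peaks linking the cis and trans signals of Arg89 or a resolved neighbour.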